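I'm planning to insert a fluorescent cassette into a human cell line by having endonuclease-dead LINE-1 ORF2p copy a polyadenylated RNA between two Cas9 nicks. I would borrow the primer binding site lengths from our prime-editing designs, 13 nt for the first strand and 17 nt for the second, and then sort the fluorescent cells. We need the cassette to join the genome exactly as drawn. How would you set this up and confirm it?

Make both primer binding sites (PBSs) 30 nt, and judge the design by sequencing. At AAVS1 in HEK293T cells, your lengths leave indels in about half of first-strand junction reads, even after sorting, while the second-strand junction is nearly clean. Neither fluorescence nor that cleaner junction reveals the problem. With both sites at 30 nt, about four first-strand reads in five are clean there, at a similar insertion rate. Going to 50 nt lowers the rate.

Accuracy varies by locus, and the benefit of length elsewhere is not established, so measure your own target. Edit independent pools, record the insertion rate and sort. Amplify and sequence each junction separately, keeping gel cuts and analysis windows wide enough to retain insertions and deletions. For each junction, divide indel-free reads by total reads. Then check the payload with long reads spanning the insertion.

If errors persist, different guides are worth trying, though they are not a proven fix. Keep the design when both junctions are clean enough for your purpose and the insertion rate is adequate.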